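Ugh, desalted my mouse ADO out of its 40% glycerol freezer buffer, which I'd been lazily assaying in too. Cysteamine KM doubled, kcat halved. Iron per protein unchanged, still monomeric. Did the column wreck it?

Probably not. With iron retained and the protein still monomeric, my first suspect is the assay buffer, since you've changed that too. Concentrated glycerol activates mouse ADO, apparently by helping cysteamine bind the ferrous iron productively, through both its thiolate and amine. Losing 40% glycerol is enough to halve kcat and double KM. ADO is far from oxygen saturation in air, making both constants apparent values.

Assay the desalted enzyme and an untouched aliquot side by side, each with 40% and minimal glycerol. Match pH, salt and temperature, and use cysteamine near KM and at saturation.

- If both preps agree within each buffer, the column is innocent. If you use an oxygen electrode, calibrate for each buffer's oxygen solubility, because assuming the water value in glycerol inflates rates.
- If the desalted prep is slower in both, it probably lost activity while sitting without glycerol. Desalt a fresh aliquot cold into 10% glycerol and assay promptly.
- If about 1 mM ascorbate preferentially rescues the desalted prep, some iron had oxidized, which total iron measurements miss. Include an enzyme-free blank. This would explain the lower kcat better than the higher KM.

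For future kinetics, keep the stock concentrated in glycerol and dilute it straight into assay buffer. Either assay in 40% glycerol to match your old numbers, or hold carryover constant at 2% or less for unactivated values. Report the glycerol concentration, and only compare data where it matches.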